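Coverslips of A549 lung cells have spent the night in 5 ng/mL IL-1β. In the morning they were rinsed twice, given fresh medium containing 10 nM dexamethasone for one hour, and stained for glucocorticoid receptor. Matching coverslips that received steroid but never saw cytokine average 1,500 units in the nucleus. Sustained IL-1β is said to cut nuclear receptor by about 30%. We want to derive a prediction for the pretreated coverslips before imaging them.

Each image reflects two incubations. Let P equal 1 if IL-1β was present overnight, and C equal 1 if it accompanied the steroid, with each otherwise zero. Inhibition appears to require both, so nuclear signal ≈ 1,500 × (1 − 0.3 × P × C).

Borrowing the 30% gives 1,050, but assumes C = 1. Rinsing made C zero, so predict about 1,500. An effect built overnight need not survive an hour without cytokine.

Evidence for this approximation is limited, and a small decrease remains possible. Check it against coverslips given IL-1β in both incubations.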